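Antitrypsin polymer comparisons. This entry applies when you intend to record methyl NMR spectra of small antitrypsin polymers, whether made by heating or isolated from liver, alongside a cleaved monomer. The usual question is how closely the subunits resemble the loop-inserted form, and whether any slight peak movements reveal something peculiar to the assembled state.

1. **Cleave with chymotrypsin.** Its P1–P1′ product is almost indistinguishable from small heat-induced polymers and is the closer match to liver Z polymers in the few peaks resolved in 1D. Glu-C cuts at P5–P4, which introduces shifts around the base of sheet A that are easily misread as polymer features.
2. **Digest overnight at 37 °C, using bovine enzyme and antitrypsin at 1:1.5 by moles.** Start with spare protein, since covalent complex will claim some. Add protease inhibitors afterwards to prevent further cutting.
3. **Purify by anion exchange.** A 0–1 M NaCl gradient in 20 mM Tris, pH 8.0, removes complex and uncleaved protein, which would add their own signals.
4. **Match the samples.** Use one buffer and 328 K throughout, because conditions also move peaks. Pair liver Z polymers with monomer made from glycosylated plasma Z protein, so that variant and glycosylation are accounted for.
5. **Reserve Glu-C for assignments and for distinguishing native from loop-inserted protein.** It does those jobs without being trapped. Whenever small shifts matter, spend the protein on chymotrypsin.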